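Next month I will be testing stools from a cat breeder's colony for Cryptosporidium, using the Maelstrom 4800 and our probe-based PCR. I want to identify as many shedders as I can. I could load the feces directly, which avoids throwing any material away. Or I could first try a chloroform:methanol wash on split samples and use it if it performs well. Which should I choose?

A quick direct run could label shedding cats negative, because inhibitors can cost about six cycles. Washing typically returns three or four and keeps positives, so fear of losing DNA shouldn't stop me.

I'll compare spiked negative extracts with spiked water. If they lag by over three cycles, I'll mix 100 mg portions with 1 mL of 2:1 chloroform:methanol in the hood, spin, discard the liquids, and extract the dried solids beside unwashed partners. Some inhibition usually survives, so I'll keep checking negatives. I'll switch if the lag falls and all my unspiked known positives amplify at least as early.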